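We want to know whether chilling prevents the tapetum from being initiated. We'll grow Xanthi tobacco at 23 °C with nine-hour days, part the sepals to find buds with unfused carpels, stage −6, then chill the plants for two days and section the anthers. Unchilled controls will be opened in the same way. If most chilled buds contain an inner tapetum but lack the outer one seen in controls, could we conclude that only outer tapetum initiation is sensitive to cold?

Injury from opening the buds is the natural objection, but your controls receive that too. My concern is that the starting state of the tissue is inferred from a neighbouring organ. When that neighbour changes slowly, it can go on looking young after the event of interest has passed. Anything built before a treatment then seems to have been built in spite of it.

You would be taking open carpels as proof that no tapetum existed when chilling began. Yet many of those anthers would already have the inner layer. Even if cold stopped all tapetal initiation, you could get exactly the result you describe, and would credit the inner layer with a tolerance that was never tested.

So that conclusion wouldn't follow. Although the table lists unfused carpels one stage ahead of the tapetum, under your conditions the inner tapetum appears roughly two days before fusion. It is evident in pistils of about 0.6 mm, whereas the outer layer seems to arrive around the time the tips join.

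Section an untreated series first, scoring carpels, inner tapetum and outer tapetum separately within each bud, and plot them against pistil length measured in the sections. Include pistils well below 0.6 mm, with carpels barely arching, to find a class that lacks both layers. Note the cyme positions and outside dimensions of those buds, and chill their counterparts. Fix a matched set at the moment chilling starts, to verify that the inner tapetum has still to form.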